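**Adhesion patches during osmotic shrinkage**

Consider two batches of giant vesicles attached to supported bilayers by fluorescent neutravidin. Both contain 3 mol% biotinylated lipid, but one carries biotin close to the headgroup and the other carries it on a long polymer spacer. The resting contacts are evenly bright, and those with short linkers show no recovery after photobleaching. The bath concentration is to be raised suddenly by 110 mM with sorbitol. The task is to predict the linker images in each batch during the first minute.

Photobleaching reports only how bonds move under thermal agitation. A water blister stretches them, producing a much steeper chemical potential gradient that sweeps them intact toward close contact. Predicting an evenly bright patch of bonds broken in place therefore underestimates their mobility. Even a nearly saturated layer yields, apparently like a jammed colloid, although its yield stress is unmeasured.

1. **Establish that blisters can form.** The osmotic pressure jump ΔΠ must exceed about c√(k·kBT), for bond density c, bond stiffness k and thermal energy kBT. With biotin-neutravidin, expect almost nothing at 25 mM and fracture of up to about half the patch at 100–150 mM.

2. **Represent each blister as a dark hole.** This holds for both batches. Keep the surroundings fairly even, omit prominent rims, and enlarge the patch by roughly the blister area. Conserved bonds give a relative brightness of initial area divided by remaining adhered area, which may stay near one.

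3. **Locate the holes.** Their fractional reach from the edge scales as √(D/(RKΔΠ)), for gap solute diffusivity D, patch radius R and membrane water permeability K. Crowding lowers D, so the short linkers should retain a largely intact centre.

4. **Set their scale.** Size, spacing and distance from the edge follow √(αz/K), for Darcy water mobility α and gap height z. Short, crowded linkers give small, closely spaced holes, while long spacers give larger, more widespread ones. Both scalings come from theory and simulation and are supported only qualitatively by experiment.

5. **Verify the mechanism.** Image lipid and linker separately from the first seconds, confirm that holes lie at domes, and integrate background-subtracted linker signal across the adhered area. An unchanged total favours displacement, while loss beyond photobleaching points to rupture. Evidence for conservation is still modest.

The prediction covers early fracturing. Over several to tens of minutes, blisters may bud, bonds may break and long-spacer contacts may heal. Weak or cytoskeleton-anchored bonds remain untested.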